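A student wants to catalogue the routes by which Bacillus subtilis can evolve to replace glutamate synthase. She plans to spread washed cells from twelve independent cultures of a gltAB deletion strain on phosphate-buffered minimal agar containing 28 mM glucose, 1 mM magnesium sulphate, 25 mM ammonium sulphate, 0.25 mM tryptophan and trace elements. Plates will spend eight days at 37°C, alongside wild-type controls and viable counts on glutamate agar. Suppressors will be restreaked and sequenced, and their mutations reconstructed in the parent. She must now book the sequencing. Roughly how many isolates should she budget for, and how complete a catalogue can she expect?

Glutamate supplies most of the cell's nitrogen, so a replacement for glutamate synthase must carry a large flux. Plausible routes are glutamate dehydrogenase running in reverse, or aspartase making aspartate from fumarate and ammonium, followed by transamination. Is a medium that satisfies the native pathway also sufficient for these substitutes? The plates supply 50 mM ammonium, ample for glutamine synthetase, which captures it using ATP. A degradative enzyme running backwards depends much more on substrate concentration and may need several times as much. The threshold cannot be calculated from these facts, but a real suppressor might fail to form a colony while the wild-type control grows perfectly. The risk is few or no isolates even though a bypass is within reach.

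She should postpone the booking and plate the twelve cultures on 25, 75 and about 135 mM ammonium sulphate for the full eight days, with the wild type at each level to confirm tolerance. If colonies appear and survive restreaking, one early and one late isolate per culture plus the parent would need at most 25 genomes. The catalogue will cover only routes accessible at the concentrations tested, and empty plates will not show that the enzyme is irreplaceable.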